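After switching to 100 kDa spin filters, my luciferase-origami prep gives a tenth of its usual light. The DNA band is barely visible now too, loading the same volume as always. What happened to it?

Most likely your origami is stuck on the filter. Light and DNA fell together, which points to lost material rather than dead luciferase, and intact origami is far too large to pass a sound 100 kDa membrane.

Run equal fractions of the input, retentate, flow-through and a membrane rinse on an agarose gel, and measure the light from each.

- If material is missing or turns up in the rinse, it adsorbed. Pretreat filters with 0.05% Tween 20 in your buffer, use regenerated cellulose, and spin at 2,000 to 3,000 g.
- If DNA sits in the well, it aggregated during concentration. Keep at least 50 to 100 µL above the membrane and use only two or three washes.
- If you see a smear or just staples, it fell apart. Wash with folding buffer containing its usual magnesium.
- If the origami band is in the flow-through, the filter leaked, so replace it. Light alone there may just be free luciferase.

If you still have the used filter, add 50 µL of buffer, leave it for 10 minutes, pipette gently over the membrane and spin it inverted if the design allows. You may recover some of this prep. Should recovery stay below about half, return to your previous method or try PEG precipitation, checking that light per unit DNA holds up.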